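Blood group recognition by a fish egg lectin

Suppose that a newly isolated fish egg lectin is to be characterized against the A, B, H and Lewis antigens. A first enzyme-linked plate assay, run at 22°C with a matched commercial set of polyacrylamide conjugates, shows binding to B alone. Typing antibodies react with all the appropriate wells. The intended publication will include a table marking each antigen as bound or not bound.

A matched set looks well controlled, but it tests each glycan in only one presentation. Conjugates differ in spacer, core sugars, density and adsorption, so a true ligand can be missed entirely. Typing antibodies prove presence, while the lectin may have different requirements for access. The first step below therefore matters most.

1. Order each antigen on both polyacrylamide and human serum albumin, together with each carrier lacking glycan. Flag antigens sold in only one form.
2. Write down every product's full structure, spacer and loading. Choose versions containing the precursor chain where possible, because a truncated epitope may be insufficient.
3. Coat the two forms in adjacent wells at about 10 µg/ml, verify coating and titrate the lectin. Subtract the corresponding carrier signal, and rank glycans only within one carrier.
4. Perform the assay at 4°C as well as 22°C, since cold incubation can reveal weak interactions.
5. Test natural material, such as phenotyped secretor and nonsecretor saliva. Because saliva contains many glycans, agreement supports an assignment but cannot prove it.
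6. Confirm each positive by preincubating the lectin with soluble conjugate, starting near 400 µg/ml, with a non-binding conjugate in parallel. Alternatively, remove the key sugar enzymatically and verify its loss, remembering that blood group A can shield the underlying H fucose from fucosidase.

In the table, enter binding whenever either carrier gives a reproducible, specific signal, and state the carrier and temperature. Where carriers disagree, give both values without averaging and label the binding presentation-dependent. Enter no detectable binding only when both carriers fail at both temperatures with working controls. Mark single-carrier negatives, and negatives that saliva contradicts, as unresolved.

The direct evidence for carrier dependence is narrow, and poor accessibility is only a suspected explanation. Neither carrier is known to be generally superior, so the paired wells must decide the matter for each lectin.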